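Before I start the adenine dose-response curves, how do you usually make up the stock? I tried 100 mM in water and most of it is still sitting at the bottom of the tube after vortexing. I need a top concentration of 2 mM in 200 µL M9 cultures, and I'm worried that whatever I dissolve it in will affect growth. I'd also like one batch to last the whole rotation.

Make it 100 mM in 0.2 M NaOH (13.5 mg/mL of free base), warming gently if needed. Adenine only reaches about 7 mM in plain water, so more vortexing won't help.

Your top dose is 4 µL per 200 µL, adding 4 mM NaOH, which M9 buffers with only a small pH rise. Dilute the series in the same NaOH and add 4 µL to every well, including the zero, then check growth once against untreated cells. To avoid solvent altogether, dissolve adenine directly in warm M9 at 2 mM and dilute with more M9.

For the rotation, filter sterilise 10 mL and freeze aliquots at −20 °C, redissolving any crystals after thawing. Watch the OD at high doses, as adenine itself can slow growth.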